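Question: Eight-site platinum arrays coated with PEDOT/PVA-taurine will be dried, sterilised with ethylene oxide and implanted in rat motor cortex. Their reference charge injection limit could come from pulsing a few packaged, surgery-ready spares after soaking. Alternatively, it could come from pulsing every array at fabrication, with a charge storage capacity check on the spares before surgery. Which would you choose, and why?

Model answer: The options sample different stages of production. Testing more items improves precision, but cannot remove the bias that arises if a later treatment changes them all.

Here that treatment is drying with ethylene oxide sterilisation, which on limited evidence lowers this coating's injection limit. The fabrication figure would therefore probably overstate safe charge. The storage capacity check could add false confidence, because that property may initially look preserved despite the loss. No established correction factor can repair the figure.

I would choose the spares, because the pre-implant baseline must be measured directly on sterilised, rehydrated coatings. After aeration and full rehydration in buffered saline, I would apply balanced biphasic pulses of 100 microseconds per phase, increasing the current until cathodic polarisation, excluding access voltage, reached −0.6 V against Ag/AgCl. The reference is that charge per phase divided by geometric area, averaged within each array.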